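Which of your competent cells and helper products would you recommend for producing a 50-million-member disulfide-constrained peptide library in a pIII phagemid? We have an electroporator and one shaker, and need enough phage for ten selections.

I don't sell products, but I'd buy electrocompetent TG1 cells (Lucigen or Agilent) rated at 10^10 cfu/µg or better, and M13KO7 helper phage (NEB). TG1 grows quickly and suppresses the amber stops in NNK libraries, and simple disulfide loops form in its periplasm unaided. One shaker is enough.

1. Try one electroporation with about 100 ng of desalted ligation, alongside a vector-only control. Scale up to about 5 x 10^8 transformants for tenfold coverage, budgeting for ten to twelve aliquots.
2. Plate on large 2xYT plates with 2% glucose and 100 µg/mL carbenicillin, assuming an ampicillin-resistant vector. Scrape and freeze in 15% glycerol.
3. Inoculate 250 mL of the same medium at OD600 0.05 to 0.1, grow to 0.5 at 37°C, and add helper at an MOI of 10 to 20. Allow 30 minutes standing and 30 minutes shaking gently.
4. Pellet and resuspend in 500 mL of glucose-free medium with carbenicillin and 50 µg/mL kanamycin. Shake overnight at 30°C in two 2 L baffled flasks.
5. Precipitate the cleared supernatant twice with a fifth volume of 20% PEG 8000, 2.5 M NaCl. Titer and freeze single-use aliquots at -80°C in PBS with 15% glycerol.

Expect roughly 10^13 to 10^14 cfu. Ten selections starting with 5 x 10^11 each need only 5 x 10^12, since later rounds use amplified output.

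VCSM13 is an equally good helper. SS320 cells are useful if transformation efficiency is limiting, but they don't suppress amber stops, including any between your peptide and gene III. Hyperphage (Progen) gives multivalent display, which helps recover weak binders in round one, but it yields less phage and requires full-length pIII in your vector.

Rescue 25 mL first to check the titer, and keep reducing agents out of your buffers so the loops stay closed.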